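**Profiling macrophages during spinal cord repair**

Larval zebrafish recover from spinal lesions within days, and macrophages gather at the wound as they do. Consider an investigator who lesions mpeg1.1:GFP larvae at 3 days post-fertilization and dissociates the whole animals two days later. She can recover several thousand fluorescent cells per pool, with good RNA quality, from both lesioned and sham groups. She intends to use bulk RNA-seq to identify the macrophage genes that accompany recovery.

Her first task is to establish cell identity independently of GFP. Even in five-day larvae, *mpeg1.1* is transcribed by metaphocytes (recognized by *cldnh* and *epcam*), dendritic-like cells (*flt3*, *hepacam2*), NK-like cells (*eomesa* or *gata3*) and neutrophils (*mpx*, *lyz*). Being truly fluorescent, they survive autofluorescence gating and count as pure on reanalysis. Such sorts also contain unidentified cells expressing *rbp4* and *sparc*.

For any gene, the library reports (1 − f)M + fC, with M the macrophage level, C the level in other cells, and f their fraction of the RNA. If C is fifty times M, raising f from 0.05 to 0.10 increases the signal about 1.7-fold, although no cell has altered its expression.

The practical response begins with a cross to a second macrophage reporter, such as red *mfap4*, preferably with neutrophils marked in another color. Activation reporters are unsuitable; expect *irg1/acod1* to overlook roughly half of responding macrophages. Larvae are dissociated in cold trypsin on ice, and 1 µM actinomycin D is maintained through digestion and washing to restrain new transcription. Nontransgenic, single-color and fluorescence-minus-one controls set the boundaries. The investigator then selects viable, non-autofluorescent singlets, rejects marked neutrophils, and keeps cells bearing both macrophage reporters.

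This design is plausible but requires local proof, since the identities rest on markers and the mixture must be measured for each line, stage and dissociation. Pilot qPCR should show every contaminant's markers depleted in double-positive cells relative to GFP-only and total GFP-positive cells. Dendritic-like cells deserve particular attention because they may express both reporters. She next counts surviving contaminants by in situ hybridization or single-cell sequencing, searches the GFP-only fraction for excluded macrophage subsets, and settles the gates for all replicates. In the final libraries, a coordinated increase in one population's markers warns of contamination.

Where no second reporter proves adequate, she can sequence individual cells and add up macrophage counts per biological replicate, or present her bulk profiles as those of mpeg1.1-positive cells.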